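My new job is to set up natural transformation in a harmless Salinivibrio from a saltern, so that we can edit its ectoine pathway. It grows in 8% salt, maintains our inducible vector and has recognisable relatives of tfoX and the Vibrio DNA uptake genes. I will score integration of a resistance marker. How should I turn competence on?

I am tempted to press one switch and judge the organism by the result. But an input that acts only alongside another looks powerless by itself. Laser flashes that do nothing to undrugged control mice can set them moving under a dopamine blocker, possibly by rousing them.

My flash would be TfoX, and its accompanying condition QstR, the second regulator that Vibrio competence requires. Leaving that out, I might abandon an editable strain.

I can only suspect the same wiring in this genus, so I will build both tfoX and a tfoX-qstR operon and run them against empty vector. Each gets 300 ng of donor with matching 3 kb arms. If QstR is limiting, the pair should give many more transformants per viable cell. Any nuclease deletion waits for that comparison.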